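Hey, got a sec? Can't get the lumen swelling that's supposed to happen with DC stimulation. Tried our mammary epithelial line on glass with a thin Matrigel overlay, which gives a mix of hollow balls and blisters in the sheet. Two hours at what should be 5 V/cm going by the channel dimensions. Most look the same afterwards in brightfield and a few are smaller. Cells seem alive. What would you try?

I'd measure the field first, since leaks around the channel or extra medium depth can leave it well below the calculated value. Then work down this list.

1. Put two Ag/AgCl probes a known distance apart in the channel, expecting 2.5 V over 5 mm. If it's low, check the seals, bridges and the source's voltage limit.
2. Your line may not secrete much fluid. Try 10 µM forskolin for a few hours without a field, longer if nothing happens. Swelling shows that the lumens can inflate. No response suggests weak secretion or leaky junctions, so check ZO-1 and try older cultures. MCF10A, if that's your line, forms poor tight junctions, and I'd switch.
3. Brightfield may hide changes, especially in blister height. Take confocal stacks with a live dye every five to ten minutes, including a baseline and a sham.
4. Score balls and blisters separately. Both can swell despite their opposite polarity, but the field can also make the sheet migrate, deflating blisters. Your line may not do this, so track the surrounding cells. If they move, titrate the PI3K inhibitor LY294002 until they stall (about 25 µM for MDCK, while 50 µM reverses migration). Compare only blisters in stationary regions, against drug-treated shams.
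5. The smaller ones may also have ruptured or been stressed. Swelling followed by sudden collapse suggests rupture, so try a lower field. With gradual shrinkage, check temperature, pH and evaporation, and perfuse fresh medium.

If you can, run MDCK cysts alongside. If they swell and yours don't, the rig is fine and the difference lies in your cultures.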